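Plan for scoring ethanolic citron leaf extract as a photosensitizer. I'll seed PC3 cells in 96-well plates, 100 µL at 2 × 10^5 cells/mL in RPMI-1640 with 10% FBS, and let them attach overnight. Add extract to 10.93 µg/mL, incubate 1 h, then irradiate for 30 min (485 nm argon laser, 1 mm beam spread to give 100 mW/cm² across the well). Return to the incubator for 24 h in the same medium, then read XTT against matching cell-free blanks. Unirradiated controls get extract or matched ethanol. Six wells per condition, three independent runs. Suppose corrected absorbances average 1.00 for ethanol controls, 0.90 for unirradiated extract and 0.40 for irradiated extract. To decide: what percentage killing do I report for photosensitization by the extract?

My first calculation gives a 60% loss against ethanol controls, or 56% against unirradiated extract (1 − 0.40/0.90). Assigning that loss to photosensitization assumes that irradiation does nothing without extract, and none of these wells tests that.

The light dose is 0.1 W/cm² for 1,800 seconds, or 180 J/cm², which is heavy for blue light. Cellular flavins absorb at 485 nm, as does the roughly 0.5 µM riboflavin in RPMI. A 0.32 cm² well receives about 58 J, or 230 µmol of photons. If riboflavin absorbs roughly 0.1%, that amounts to about 2 mM of excitations in 100 µL. An illustrative 1% peroxide yield would give around 20 µM, enough to begin stressing cells. Bleaching and cellular scavenging will limit this, but standard RPMI has no pyruvate to remove peroxide, and the cells stay with the photoproducts for 24 hours. Cell-free blanks cannot correct for that injury.

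I also wonder about heating, but only about 32 mW reaches each well and most passes through. A few absorbed milliwatts should cause roughly a degree or two of warming at most, so photochemistry concerns me much more.

How much would light injury change the answer? If light alone gave 0.70, independent light and dark-extract effects would predict 0.63, leaving 37% for photosensitization. If it gave 0.44, nothing would be left. A substantial light-only loss is plausible at this dose, though I can't calculate its size.

I can't report a percentage for photosensitization from these data, and 56% probably overstates it. I can report that extract plus light lowered XTT signal by 60%. I would repeat with identically irradiated ethanol controls, call their absorbance L, and calculate 100 × [1 − 0.40/(0.90 × L)], with dark ethanol controls set to 1.00. I would describe that as reduced metabolic viability unless a death assay confirms killing.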